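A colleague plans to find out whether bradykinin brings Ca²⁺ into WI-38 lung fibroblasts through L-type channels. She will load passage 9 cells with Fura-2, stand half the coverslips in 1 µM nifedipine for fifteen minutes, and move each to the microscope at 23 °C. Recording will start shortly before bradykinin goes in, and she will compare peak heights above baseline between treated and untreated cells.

The recording starts too late. Under these conditions, nifedipine itself raises the Fura-2 signal in WI-38 cells. Her treated baseline would already contain that rise, so she could see apparent block where there is none, or overlook real block.

She should record two drug-free minutes, then add fresh, light-protected nifedipine and follow the full fifteen minutes with her intended illumination. Sister coverslips should get matched vehicle, and both sets should finish with bradykinin to show that they respond. A rise with vehicle means that the solvent or solution exchange needs correcting first.

If only nifedipine raises the trace, as expected, she should drop it. The first alternative to try is depolarisation with about 50 mM KCl replacing equimolar NaCl. Should that evoke entry, she can test a structurally unrelated L-type blocker alone, then against potassium and bradykinin. This combination is unproven in WI-38 cells. If potassium evokes nothing, she should examine other routes by Ca²⁺ removal and add-back.

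I would credit L-type channels only if a blocker that leaves the baseline flat reduces both responses.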